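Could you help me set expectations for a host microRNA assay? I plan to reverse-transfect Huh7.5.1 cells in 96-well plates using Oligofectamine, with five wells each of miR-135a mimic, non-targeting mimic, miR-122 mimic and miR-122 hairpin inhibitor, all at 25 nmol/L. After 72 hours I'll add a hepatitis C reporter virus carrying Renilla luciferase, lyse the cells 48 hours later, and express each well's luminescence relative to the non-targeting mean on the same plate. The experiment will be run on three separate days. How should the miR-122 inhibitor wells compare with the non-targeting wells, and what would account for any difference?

Hepatitis C virus depends on miR-122, a liver microRNA that Huh7.5.1 cells already express. Together with Argonaute, miR-122 binds two sites near the 5′ end of the viral RNA, protects it from degradation, and supports its translation and replication. A hairpin inhibitor binds the cell's miR-122 and makes it unavailable, so incoming genomes are less stable and establish replication less often. Renilla is translated from the viral RNA, and the signal at 48 hours largely reflects how far that RNA has been amplified.

Your inhibitor wells should therefore be clearly dimmer than the non-targeting wells on all three days. As a rough expectation, they might give half the control signal or considerably less, depending mainly on transfection efficiency. Cells that take up little inhibitor will still support the virus, so the signal is unlikely to fall to background.

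Five days between transfection and lysis might seem long enough for the inhibitor to wear off. However, these inhibitors are chemically modified to resist nucleases and bind their target very tightly, so they generally work for several days. The virus also needs miR-122 early in infection, which here is only three days after transfection. Dilution through cell division may soften the reduction, but it is unlikely to erase it. The non-targeting wells share the Oligofectamine exposure, oligonucleotide concentration and time in culture, so the general burden of transfection is largely accounted for.

The miR-122 mimic should push the signal the other way, although the rise may be modest because the cells have their own supply. Average the five wells within each run and treat the three days as your independent replicates. The inhibitor should sit consistently below 1, reflecting the loss of a host factor that the virus needs.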